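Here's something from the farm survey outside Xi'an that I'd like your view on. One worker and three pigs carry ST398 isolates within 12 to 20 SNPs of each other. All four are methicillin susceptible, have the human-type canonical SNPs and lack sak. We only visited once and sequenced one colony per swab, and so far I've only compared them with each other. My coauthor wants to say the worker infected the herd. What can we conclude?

You can conclude that the worker and pigs share a closely related strain, consistent with recent transmission or a common source, but not who infected whom.

The human-type SNPs only exclude the classic livestock clade. China has a separate animal-adapted clade, mostly methicillin susceptible, that also types as human, so the pigs could well have colonised the worker. Lacking sak says little, since human-clade ST398 commonly lacks it while retaining scn and chp. One visit and one colony per swab can't establish direction.

Next, build a recombination-masked tree with international references and Chinese human and pig ST398, including MSSA, and check scn, chp, tet(L) and tet(M). Clustering with Chinese animal isolates, backed by tet(L) and missing scn and chp, would indicate livestock ancestry. If possible, resample, including household members, and sequence five to ten colonies each. Pig isolates nested within the worker's diversity would support your coauthor.

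For now I'd write, "Closely related ST398 MSSA was shared by a worker and three pigs; the direction of transmission could not be determined."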